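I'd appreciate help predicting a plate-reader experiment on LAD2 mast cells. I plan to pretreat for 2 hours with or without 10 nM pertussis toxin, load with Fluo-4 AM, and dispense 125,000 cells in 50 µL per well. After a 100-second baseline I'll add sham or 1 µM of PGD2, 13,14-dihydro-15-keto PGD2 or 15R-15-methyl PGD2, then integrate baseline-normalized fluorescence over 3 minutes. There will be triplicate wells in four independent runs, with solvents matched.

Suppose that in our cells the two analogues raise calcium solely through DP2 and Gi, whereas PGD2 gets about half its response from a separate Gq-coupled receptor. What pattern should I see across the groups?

Let's follow a cell through the experiment. For two hours it takes up pertussis toxin, which progressively ADP-ribosylates Gi and uncouples it from receptors. Is that long enough? Overnight treatments are common, but 10 nM is about 1 µg/mL, roughly ten times a usual overnight dose, so we expect substantial to near-complete blockade. The modification is covalent and persists through dye loading, washing and dispensing.

Could the cell simply be too sick to respond? To mimic blockade, the toxin would have to kill most cells or disable their calcium stores. That is unlikely in two hours, since it leaves Gq, phospholipase C and the stores functional. We also have an internal check, because general damage would remove the Gq part of the PGD2 response too.

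Our cell then settles, sits through the baseline and feels the addition. Any small mechanical calcium response also appears in the sham wells, so we subtract the corresponding sham. Three minutes should capture the main agonist response.

Without toxin, we should see all three agonists raise calcium above sham. With toxin, both analogues should fall to about sham level, while PGD2 should retain roughly half of its sham-subtracted response. Sham itself should change little. The PGD2 fraction need not be exactly half, because the pathways share calcium stores and Fluo-4 is not perfectly linear, but we expect near-complete loss for the analogues and partial loss for PGD2.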